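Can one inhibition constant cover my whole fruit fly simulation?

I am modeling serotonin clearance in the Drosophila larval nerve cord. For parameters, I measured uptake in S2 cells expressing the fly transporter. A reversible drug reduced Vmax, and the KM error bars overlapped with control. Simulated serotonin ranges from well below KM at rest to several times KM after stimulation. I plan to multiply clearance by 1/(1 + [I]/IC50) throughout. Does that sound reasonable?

Best answer: Your data do not yet justify a fixed IC50. Overlapping error bars can accommodate a substantial drop in KM. When the return step is slowest, a busy transporter spends much of its time facing the cytoplasm. A drug that favors this shape then works better during serotonin peaks, and your model would clear those peaks too quickly.

Go back to the cells and obtain complete inhibition curves together at about KM/20, KM and 5 × KM. Stay within linear uptake and reuse the preincubation from your saturation assay. Put a confidence interval on the ratio of the first IC50 to the last. If it sits narrowly around 1, keep your constant. Otherwise, fit this expression and use it in the simulation:

1/IC50 = (1 − θ)/Kic + θ/Kiu, where θ = [S]/(KM + [S]).

Kic and Kiu describe apparent inhibition at rest and at saturation.

An error of around threefold is plausible, but that guide comes from very few compounds at one transporter. The fly protein may have a different slow step, so let your own curves decide.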